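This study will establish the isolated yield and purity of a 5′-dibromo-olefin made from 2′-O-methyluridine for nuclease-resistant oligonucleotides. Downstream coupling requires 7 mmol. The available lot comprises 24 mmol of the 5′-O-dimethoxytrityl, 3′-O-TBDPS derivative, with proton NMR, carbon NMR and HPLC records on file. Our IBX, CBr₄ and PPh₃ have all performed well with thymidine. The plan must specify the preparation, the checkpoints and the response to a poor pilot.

Benzoylate N3 before exposing the 5′-hydroxyl. Good reagents and success with thymidine do not prevent this uridine from forming a polar dead-end product when its base is unprotected. Attack of uracil on the aldehyde is suspected but has not been demonstrated.

Begin with a 1 mmol pilot. Apply benzoyl chloride (1.5 mmol) and diisopropylethylamine (1.8 mmol) in pyridine at room temperature for 3–4 hours. Work up, detritylate for an hour with triethylsilane (3 equivalents) in 3% trichloroacetic acid/dichloromethane, wash with bicarbonate and chromatograph. The first checkpoint is an absent imide NH together with a new carbonyl at about 168–170 ppm.

Next, use IBX (2.5 equivalents) in acetonitrile, shielded in an 85 °C bath, followed by CBr₄/PPh₃ (2 and 4 equivalents, premixed at 0 °C) in dichloromethane at room temperature. Allow two hours for each. The second checkpoint is a yield near half for this pair, with a vinyl doublet around 6.25 ppm in CDCl₃.

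If polar material dominates, examine benzoyl retention instead of adding heat or time. Otherwise, commit at least 20 mmol, calculated as 7 divided by 0.35.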